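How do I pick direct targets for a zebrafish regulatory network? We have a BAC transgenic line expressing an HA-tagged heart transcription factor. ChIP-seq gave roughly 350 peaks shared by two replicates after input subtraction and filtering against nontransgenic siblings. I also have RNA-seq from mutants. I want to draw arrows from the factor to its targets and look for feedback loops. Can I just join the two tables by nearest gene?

Joining nearest genes to differentially expressed genes is what most people would try, but first deal with the region your BAC came from. Otherwise you could draw a false feedback loop, because the factor's own transcript may well change in its mutant, and its locus is where your peaks are least trustworthy.

BAC reads map back to that locus regardless of insertion site. One extra autosomal copy gives 1.5 times the coverage in both ChIP and input, so any difference left by subtraction also grows 1.5-fold. The siblings lack that copy, while both replicates have it. Neither safeguard protects you, and a substantial fraction of a list as short as yours could be affected.

Start by getting the BAC's complete coordinates. If they aren't recorded, map its end sequences or look for a plateau in transgenic input relative to sibling input. Count your peaks there and compare with 350 × BAC length / mappable genome size. Since real sites cluster, also count neighboring windows of the same length.

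Then **take every peak in that interval out of the network, however convincing it looks.** Discover the motif using what remains. Put a peak back only if something independent supports it, for example a strong motif match close to a clear summit. See how often random windows of that size in the interval match, because a motif found everywhere is little help. Without support, a peak stays unresolved, even if it would give you your feedback loop.

Confirm that the removed peaks are comparatively motif-poor and that no BAC-shaped cluster survives. Now assign genes, join the RNA-seq and run any enrichment tests. Publish the coordinates and which peaks you removed or restored.

This advice rests on thin evidence, with copy number the probable but unproven cause, and it can cost you real sites lacking a motif. If the interval's density and motif frequency look normal from the outset, flagging may do. I would also favor comparing ChIP/input ratios between genotypes, which should cancel dosage, but inspect the interval afterward anyway.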